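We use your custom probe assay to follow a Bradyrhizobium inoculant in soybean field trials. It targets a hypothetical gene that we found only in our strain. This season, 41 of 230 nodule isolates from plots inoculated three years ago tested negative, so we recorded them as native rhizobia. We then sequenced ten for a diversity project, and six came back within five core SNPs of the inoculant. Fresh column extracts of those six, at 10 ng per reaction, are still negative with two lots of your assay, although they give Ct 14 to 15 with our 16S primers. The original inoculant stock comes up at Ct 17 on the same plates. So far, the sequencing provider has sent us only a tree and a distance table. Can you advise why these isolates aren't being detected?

Those six are most likely descendants of your inoculant that have lost the target gene. Strain-specific hypothetical genes often sit on genomic islands, prophages or other mobile DNA, which can be deleted without changing core SNP distances. Your 16S results argue against poor DNA or inhibition, and the positive stock shows that the assay is working, but not that every descendant still carries the target.

Less likely, an insertion or small deletion has disrupted the amplicon. A single binding-site SNP would usually delay the signal rather than abolish it. The other possibility is a nearly identical resident strain that never had the gene, which mainly matters if your strain comes from a widely used commercial lineage.

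To tell these apart, ask the provider for the FASTQ files and assemblies, map the reads to your inoculant genome, and inspect the target and its surroundings. No coverage over the gene, with normal coverage further out, confirms its absence. The gap could span tens of kilobases or more. Clipped reads or mismatches within the amplicon indicate disruption. If the site is intact, check that the tubes you tested match the isolates sequenced, then send us the alignment. If the reads are delayed, try conventional PCR across the gene with the stock as a control. Isolates from uninoculated plots or archived pretrial soil would help address the resident strain question.

If the gene is missing, you will need a new target. I'd use two independent chromosomal markers away from mobile elements and the symbiosis island, screened against confirmed native isolates, including the other four sequenced if they are unrelated. Set Ct cutoffs from known positives and negatives at the same DNA input. A strain-specific core SNP assay is a good alternative if no stable unique region exists.

Meanwhile, classify the ten by SNP distance to the inoculant and record the other 31 negatives as unassigned. Call an isolate native only on positive evidence that it is something else, such as a clearly different recA sequence. Sequence the genomes of those left unassigned, or all 31 if you can afford it. Your current 82% detection probably underestimates inoculant occupancy, and negatives from earlier seasons may need revisiting too.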